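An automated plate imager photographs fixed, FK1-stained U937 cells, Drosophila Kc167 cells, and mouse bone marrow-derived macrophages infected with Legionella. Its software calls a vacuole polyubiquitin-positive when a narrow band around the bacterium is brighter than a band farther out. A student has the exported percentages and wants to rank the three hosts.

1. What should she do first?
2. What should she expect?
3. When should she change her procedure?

1. Start by checking that wild-type and translocation-defective dotA controls separate in intact cells of every host. If they do, keep the scores.

2. Intact mouse macrophages and U937 cells usually give roughly 55–80% positive wild-type vacuoles. Whether cytosol conceals rings varies by lab for U937 and is unsettled for Kc167, so she should inspect her images.

3. She should switch if bright cytosol obscures wild-type rings. FK1 also stains the outer band, so the software can undercount. She should then gently break all three cell types and stain vacuoles from their postnuclear supernatants.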